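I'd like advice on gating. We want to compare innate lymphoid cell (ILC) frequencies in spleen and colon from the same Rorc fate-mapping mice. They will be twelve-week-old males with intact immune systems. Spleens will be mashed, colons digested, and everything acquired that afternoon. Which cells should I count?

You will be reading one label in two places. If something else takes it up, each reading gains its own unknown surplus. The bone dye calcein, for instance, also stains skin spikes on a zebrafish's jaw, exaggerating the mineral there.

Your surplus comes from αβ T cells, which carry the reporter and can lose most of their surface receptor. They could inflate your organs unequally and create a false difference.

Excluding CD3 and TCRβ can still leave a gate that is roughly 40–80% T cells, so add CD5 on a separate detector. Among live, CD45-positive, lineage-negative, CD3-negative, TCRβ-negative, reporter-positive singlets, count only those lacking CD5. Position that gate using a fluorescence-minus-one control and each tissue's T cells, and never apply one organ's correction to the other.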